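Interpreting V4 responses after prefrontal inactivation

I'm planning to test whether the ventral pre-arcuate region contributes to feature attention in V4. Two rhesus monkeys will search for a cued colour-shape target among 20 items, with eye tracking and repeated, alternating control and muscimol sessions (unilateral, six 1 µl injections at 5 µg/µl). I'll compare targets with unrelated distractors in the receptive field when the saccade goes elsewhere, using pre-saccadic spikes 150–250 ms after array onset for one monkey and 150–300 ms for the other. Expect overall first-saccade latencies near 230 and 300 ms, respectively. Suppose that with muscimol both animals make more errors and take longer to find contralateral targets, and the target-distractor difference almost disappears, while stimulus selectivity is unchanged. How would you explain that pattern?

Let's write down the comparison: target minus distractor in control sessions, against the same difference under muscimol. Anything that affects both stimuli equally drops out, and unchanged selectivity argues against degraded sensory coding. What might not cancel?

First we have timing. Our windows are tied to the array, so if muscimol postponed both selection and the saccade, we could miss a normal but late signal. To erase it almost entirely, though, the delay would have to push it beyond most of a 100 ms window in one monkey and a 150 ms window in the other. Those windows already run up to about the usual saccade time, so first saccades would need to be substantially later too. Taking longer to find a target doesn't imply that, because poor guidance adds fixations, and the extra errors fit poor guidance better than a simple pause. A shift of a few tens of milliseconds would trim the effect, but hardly abolish it in both animals. We can check by comparing first-saccade latencies and aligning spikes to the saccade in latency-matched trials.

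Then we have trial selection. Muscimol may bias saccades ipsilaterally, so "elsewhere" need not mean the same places in both conditions. However, that spatial bias should act similarly on target and distractor trials within a session, leaving only a small imbalance in their difference. Matching saccade destinations, and comparing the same stimulus when it is and isn't the cued item, would deal with it.

We should read the pattern as showing that the ventral pre-arcuate region is needed for normal feature attention in V4. Without its top-down signal, V4 still encodes colour and shape but barely favours items matching the cue, so contralateral search is less well guided, slower and more error-prone. That establishes a causal contribution, while leaving open whether it reaches V4 directly or through areas such as the frontal eye field.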